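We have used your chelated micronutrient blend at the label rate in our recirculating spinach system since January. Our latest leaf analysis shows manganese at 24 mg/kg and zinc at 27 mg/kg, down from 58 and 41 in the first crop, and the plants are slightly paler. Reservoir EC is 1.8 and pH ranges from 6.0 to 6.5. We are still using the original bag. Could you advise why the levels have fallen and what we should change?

Most likely, manganese and zinc are leaving the solution faster than top-ups replace them, which EC cannot show. Your crops remove both, and in some systems manganese is also lost without reaching the plants, even when chelated. Your manganese is now marginal and could explain the paling, while zinc is nearing the low end.

Please send reservoir and fresh feed samples for analysis. Low levels in the reservoir alone indicate depletion. Normal levels suggest reduced availability, as leftover chelating agent can accumulate and bind both metals. Low levels in fresh feed point to dosing or the bag, which should keep well if dry.

After sampling, replace the solution, repeat every two to three weeks, and hold pH at 5.8 to 6.0. Aim for about 0.5 mg/L manganese and 0.25 mg/L zinc, making up any shortfall with their sulfates to avoid adding more chelate. Retest young, fully expanded leaves in three weeks, and raise manganese further only if they show a need.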